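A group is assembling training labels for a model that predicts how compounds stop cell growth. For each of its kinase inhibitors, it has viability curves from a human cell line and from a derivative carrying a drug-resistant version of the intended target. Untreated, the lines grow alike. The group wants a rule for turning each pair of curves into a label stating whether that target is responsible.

Consider a toy model in which growth requires a signal S = aT(d) + bB(d). Here a and b are the contributions of the target and a backup kinase, and T and B are their fractions of activity remaining at dose d.

A resistant gatekeeper keeps T high. If nothing else changes, R = EC50(mutant)/EC50(wild type) exceeds one, which suggests labeling everything else off-target.

But the substitution may halve a. If b rises to compensate, untreated growth is unchanged. A compound that lowers B now removes more signal from the mutant, pulling R toward one or below it.

The necessary measurements follow from these terms. To estimate the change in a, measure drug-free phosphorylation of a separate substrate per unit enzyme. To probe b, plate a selective backup inhibitor, for which compensation predicts R below one. To leave B untouched, plate a second target inhibitor that the mutant enzyme resists and that spares the backup. It should show no hypersensitivity, and neither should an unrelated drug.

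Label clear, specific resistance as on-target, and label compounds confounded by compensation as unknown. Experimental support for this model is narrow, so test whether restoring full kinase activity removes the hypersensitivity.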